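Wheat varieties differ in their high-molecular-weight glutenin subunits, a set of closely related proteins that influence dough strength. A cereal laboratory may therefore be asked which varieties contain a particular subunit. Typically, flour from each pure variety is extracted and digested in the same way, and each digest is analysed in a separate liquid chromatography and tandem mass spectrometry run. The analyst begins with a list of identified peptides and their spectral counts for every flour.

A subunit that is really present gives substantial signal along its length. A variety without its gene may still give weak, scattered matches to its unique peptides. Finding two is therefore insufficient evidence of presence, and finding none is too strict a condition for absence.

First discard all peptides shared between subunits. Map the target's remaining peptides from all flours onto the mature protein to define the scorable region. For each flour, calculate coverage as 100 × covered residues / scorable residues. Plot this against the mean count of one set of non-overlapping exclusive peptides spanning the region.

Set boundaries where the groups separate. Flours high on both axes contain the subunit, and those with partial coverage and trace counts probably do not, even if coverage approaches half. Strong but partial signal may reflect a divergent allele and remains unresolved. If a subunit common to all the varieties also drops, suspect loading or run quality.

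The procedure requires clear positives and well-spread exclusive peptides. Its reliability in wheat is unestablished, so check representative varieties genetically. In pooled tandem mass tag batches, even missing subunits can appear well covered, and calls must rest on intensities relative to known negatives in the same batch, with independent confirmation.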